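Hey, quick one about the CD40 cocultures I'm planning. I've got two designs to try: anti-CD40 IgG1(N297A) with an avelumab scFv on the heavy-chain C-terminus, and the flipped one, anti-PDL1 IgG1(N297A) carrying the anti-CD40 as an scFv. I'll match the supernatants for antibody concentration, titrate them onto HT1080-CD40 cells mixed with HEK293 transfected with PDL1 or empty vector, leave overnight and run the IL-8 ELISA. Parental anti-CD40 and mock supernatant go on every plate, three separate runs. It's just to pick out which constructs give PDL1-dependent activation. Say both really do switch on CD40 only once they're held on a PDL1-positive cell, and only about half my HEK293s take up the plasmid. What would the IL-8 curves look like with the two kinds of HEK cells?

CD40 signals well when it's clustered, and N297A largely takes Fc receptor binding out of the picture. Your constructs get their clustering by lining up on a PDL1-positive cell and engaging CD40 on the HT1080 next door. The HEKs are just the presenting surface, so the untransfected half don't cancel anything. In a reasonably dense coculture, plenty of HT1080s will touch a positive cell, and transient expression puts lots of PDL1 on each one. Half transfection may trim the maximum, but you should still have a clear window.

With PDL1 HEKs, both designs should give IL-8 that rises sigmoidally with log dose and levels off well above background. It may dip at the very top if excess antibody occupies the two targets separately. With empty-vector HEKs, the curves should stay low and roughly flat, near the mock supernatant. Parental anti-CD40 should look the same with either HEK population.

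The two designs may differ in EC50 and plateau, but both should show the split you're screening for.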